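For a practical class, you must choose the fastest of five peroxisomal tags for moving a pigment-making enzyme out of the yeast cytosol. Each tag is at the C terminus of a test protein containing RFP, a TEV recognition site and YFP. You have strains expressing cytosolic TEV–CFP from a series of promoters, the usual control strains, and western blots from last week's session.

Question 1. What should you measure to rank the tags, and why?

Measure how RFP is divided between peroxisomes and cytosol in living cells. RFP cut off before import stays outside, while RFP cut off afterward stays inside, so location records which event came first. A blot scores both as cleaved. Since peroxisomes import folded complexes, protease probably enters on the reporter and continues working, and blots can miss even a tenfold difference. That entry is inferred rather than directly shown.

Question 2. How do you collect the data and turn them into a ranking?

Dilute overnight cultures 50-fold into synthetic glucose medium and shake for six hours at 30 °C. Image live cells on a confocal microscope with a 100× objective, keeping settings identical and pixels unsaturated. Find peroxisomes using YFP, which retains the tag. Subtract background, then divide mean peroxisomal RFP brightness by mean cytosolic RFP brightness to obtain B.

Brightness reflects concentration, so weight it by volume. The fraction imported before cleavage is f = Bv/(Bv + 1 − v), where v is the share of the cell occupied by peroxisomes, about 0.0085. By this formula, puncta twenty times brighter than the cytosol hold only about 15% of the RFP.

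Compare tags at one protease level, confirmed by CFP, that leaves measurable RFP in both compartments. Fast tags may require the strongest promoter. Choose the tag with the highest f.

Question 3. Which checks and limits apply?

Without protease, RFP should be punctate, and a cytosolic pool signals incomplete or saturated import. Without a tag or the import receptor, it should be diffuse. The blots can confirm protease activity, but matching bands do not establish matching speeds.

Absolute fractions are approximate because peroxisomes are near the diffraction limit and everything else is treated as cytosol. The ranking holds if the strains share v. If medium or genotype alters peroxisome abundance, re-estimate v as mean peroxisome volume times number per unit cell volume.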